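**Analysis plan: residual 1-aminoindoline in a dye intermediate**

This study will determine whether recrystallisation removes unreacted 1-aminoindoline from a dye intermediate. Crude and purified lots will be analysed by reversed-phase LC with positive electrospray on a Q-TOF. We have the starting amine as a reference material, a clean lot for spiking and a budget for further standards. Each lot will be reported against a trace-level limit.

**Candidate ions.** N-aminoindolines can oxidise readily, so monitoring only [M+H]⁺ could miss most of the signal and pass a contaminated lot. We will subtract 2.01565 to obtain [M+H−2H]⁺ and extract m/z 135.0917 and 133.0760 separately, initially at ±0.003 Da.

**Selection.** Evidence that the lower ion dominates comes from one related compound on one instrument, so both candidates start equal. We will inject fresh standard in full scan at low collision energy, then adopt the ion with the best reproducible signal-to-noise ratio in spiked product. The weaker ion will not be required near the detection limit.

**Identity.** Protonated 1-aminoindole, the oxidation product, shares the lower ion's formula, and no resolving power can distinguish them. We will establish retention times with both standards. Coeluting traces of matching shape will suggest oxidation after the column, while a separate peak will suggest a distinct compound in the sample.

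**Reliability.** Because the extent of oxidation may vary, we will check response and ion ratio across concentrations, matrices and run order before reporting any lot.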